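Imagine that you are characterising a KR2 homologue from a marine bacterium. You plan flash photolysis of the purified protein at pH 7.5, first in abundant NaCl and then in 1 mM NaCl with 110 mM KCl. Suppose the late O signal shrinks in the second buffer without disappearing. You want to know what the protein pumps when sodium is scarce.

1. Can you assign the remainder to residual sodium?

Not yet. In KR2 itself, in detergent at pH 7.2 and 1 mM sodium, 110 mM KCl lifts O from barely visible to small. That isn't established for homologues, but treat potassium as a possible substrate.

2. Which comparison should you add?

Results vary by laboratory, so test your protein without potassium, still at 1 mM NaCl and pH 7.5. The difference shows what depends on KCl.

3. If O then disappears, are protons being pumped?

Its absence cannot tell you. Measure transport to decide.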